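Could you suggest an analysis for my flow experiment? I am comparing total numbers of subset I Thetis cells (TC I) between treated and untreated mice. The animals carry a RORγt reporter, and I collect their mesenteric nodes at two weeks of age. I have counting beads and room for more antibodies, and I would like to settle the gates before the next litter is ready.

Leave RORγt out of your TC I definition. Among live CD45+ singlets, count every lineage-negative, CXCR6−, MHCII-high cell that stains for NCAM1, setting that boundary with a fluorescence-minus-one control.

This subset expresses RORγt weakly, so the customary reporter gate would cost you nearly half of it. A Cre fate map would not recover most of that loss. Worse, a treatment that merely dimmed the reporter would appear to remove cells.

Give each animal's bead-corrected total alongside its reporter-positive and reporter-negative fractions. If your treatment causes inflammation, validate the gate under those conditions first.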